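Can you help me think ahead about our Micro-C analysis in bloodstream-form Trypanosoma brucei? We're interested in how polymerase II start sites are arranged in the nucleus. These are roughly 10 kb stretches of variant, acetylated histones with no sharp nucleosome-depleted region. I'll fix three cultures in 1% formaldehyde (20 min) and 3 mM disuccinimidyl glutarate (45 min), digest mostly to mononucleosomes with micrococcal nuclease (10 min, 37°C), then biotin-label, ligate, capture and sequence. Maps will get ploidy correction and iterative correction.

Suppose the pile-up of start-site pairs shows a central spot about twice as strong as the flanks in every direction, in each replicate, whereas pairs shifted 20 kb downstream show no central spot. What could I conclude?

The first alternative I'd consider is nuclease accessibility. Acetylated, variant-containing chromatin may release ligatable nucleosomes more readily, even without a sharp depleted region. Recovering each start site roughly 1.4 times better would be enough to double the signal between two of them, which is plausible in raw counts.

But that bias would also raise contacts between a start site and everything else. I would see a cross through the pile-up, with its center explained by the product of the two arms. Iterative correction removes this kind of per-locus visibility, and 10 kb domains are broad enough to be balanced at ordinary Micro-C bin sizes. To leave the center twice as strong as the horizontal and vertical flanks, residual bias would have to make those arms about twice as strong as the corners. Your spot stands equally above its flanks in every direction, so that explanation doesn't fit.

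I'd also consider genomic separation or general proximity between gene-rich regions. Shifting both positions by 20 kb should largely preserve such broad effects, yet the spot disappears. Smooth distance decay would not produce a focal peak either.

I would conclude that polymerase II start regions preferentially contact one another, with about twice the contact frequency of neighboring chromatin, supporting spatial clustering in bloodstream-form nuclei. This is an average over cells and site pairs, so it doesn't tell me how many sites gather at once, whether all participate, or whether transcription causes the association. It extends to contacts between chromosomes if those pairs show the spot when piled up separately.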